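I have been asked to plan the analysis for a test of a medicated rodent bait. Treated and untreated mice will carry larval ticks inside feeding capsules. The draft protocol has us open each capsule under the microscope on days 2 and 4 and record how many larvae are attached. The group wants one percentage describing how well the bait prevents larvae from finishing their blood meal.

What would convince me that a larva finished feeding? I would want it in a vial, detached and replete. The draft only lets me infer that from a drop in attached numbers, and the microscope misses many feeders. On treated mice, dead larvae stay put while newly visible ones replace those that leave. I could see no drop, announce complete protection, and be wrong. So I need to change the collection plan before we start.

1. I will put 40 larvae on each of about ten treated mice and ten concurrent controls per time point.
2. Each mouse gets its own wire cage over a water moat. I will search the water twice daily from infestation through day 4, continuing while live larvae are feeding, and tally flat and replete larvae separately.
3. My percentage will be 100 × (C − T) / C, with C and T the mean replete counts per control and treated mouse.
4. I will keep those larvae about eight weeks and recalculate from nymphs per mouse, since some may feed but never molt.
5. My replicates are mice. I will state how many produced any replete larvae, because one poor eater could supply them all.
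6. I need plasma drug levels from every treated mouse, using the sulfone metabolite if the drug is fipronil. Setting these against replete counts should show where protection weakens.

Before trusting the answer, I will check that every control produced replete larvae and compare the share of applied larvae accounted for in each group. Uneven losses could distort the percentage.

The microscope can stay as supporting evidence of death in place. If the collections fail, steady counts will let me say only that there was no net detachment and that completed feeding was not measured. Even a clean result will not establish field performance.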